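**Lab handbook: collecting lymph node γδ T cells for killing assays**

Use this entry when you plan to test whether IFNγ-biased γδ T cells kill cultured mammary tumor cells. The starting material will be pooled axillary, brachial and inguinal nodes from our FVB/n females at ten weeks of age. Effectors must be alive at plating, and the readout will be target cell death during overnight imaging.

Most people reach for NK1.1, which enriches CD27⁺, IFNγ-biased cells in C57BL/6J. In FVB/n nodes it stains CD27⁻, IL-17-biased cells more strongly and would probably deliver the wrong effectors.

1. **Reserve tissue for a trial run.** The reversal is documented in a single colony, so ours needs checking.
2. **Stimulate for three hours with PMA, ionomycin and brefeldin A.** This makes cytokines accumulate inside producers.
3. **Stain viability, CD3, TCRδ, NK1.1, CD27, IFNγ and IL-17A in one sample.** This ties markers to function. Use PK136 for NK1.1 and LG.3A10 for CD27 (BV510, 1:200).
4. **Include controls.** Fluorescence-minus-one tubes position gates, and unstimulated cells expose background and marker shifts. If a C57BL/6J sample looks reversed, troubleshoot staining and gating first.
5. **Judge each marker against total γδ T cells.** Discard it unless its positive cells contain proportionally more IFNγ producers and fewer IL-17A producers, since you need both shifts.
6. **Choose the gate.** CD27 sorting has uncertain purity and recovery in FVB/n and may miss producers, as Cd27-low cells also carry Ifng transcripts. When CD27 qualifies and NK1.1 does not, try all CD27⁺ γδ T cells as your effectors.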